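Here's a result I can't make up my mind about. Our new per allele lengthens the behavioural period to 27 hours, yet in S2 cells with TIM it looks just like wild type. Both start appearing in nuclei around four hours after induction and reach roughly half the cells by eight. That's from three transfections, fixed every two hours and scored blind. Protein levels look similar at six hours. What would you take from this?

I'd take it as a provisional negative. Wild type starting at four hours and reaching only half the cells could mean that your subline is short of importin α1, which imports TIM and PER with it. That bottleneck could make both alleles look alike, and it doesn't appear to limit period in flies. Repeat with full-length importin α1 or empty vector, fixing hourly through four hours, then at six and eight. If wild type enters earlier or more completely, import was limiting. If the alleles match in onset and plateau under both conditions, the negative is much firmer.

That would be quite compatible with a 27-hour rhythm, because S2 cells have no running clock and you have tested only one step of the cycle. My best bet would then be that the allele acts later, through slower PER turnover or altered repression. Similar levels at six hours say little about degradation while synthesis continues. Alternatively, entry could be delayed in neurons but look normal in S2 cells, where overexpressed PER can outstrip kinases such as DBT and SGG. Your current sampling could also miss a shift of an hour or so.

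Either way, I'd go to the flies. Entrain both genotypes and stain PER and PDF every two hours from ZT16 to ZT24, continuing through the first subjective morning in darkness, since light destroys TIM and could mask a difference. Collect heads alongside for blots.

Normal entry in the small LNvs followed by lingering PER points to turnover, which you can test with a cycloheximide chase in S2 cells coexpressing DBT. Late entry despite normal accumulation means that the cells lack something neurons supply. If both look normal, test repression by titrating PER against a CLK-driven E-box luciferase reporter.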